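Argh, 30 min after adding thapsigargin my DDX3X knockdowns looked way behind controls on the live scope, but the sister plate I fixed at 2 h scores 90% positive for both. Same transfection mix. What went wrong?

Probably nothing went wrong. My best bet is that DDX3X knockdown slows granule assembly and the cells catch up by 2 h. Percent positive also saturates, so a cell with three small granules scores the same as one with thirty. Try measuring granule number and area in the images you already have.

The next possibility is that the two readouts differ. A live reporter can miss small granules that an antibody picks up, particularly if knockdown lowers its expression. A cool stage or uneven drug mixing can also delay one well, so prewarm everything, add thapsigargin as a 2x solution and alternate the imaging order.

Less likely, knockdown was weaker on the fixed plate, since the same mix can perform differently at different densities. Staining that plate for DDX3X would check this and let you score only depleted cells.

The quickest way to settle it is to fix both groups at 0, 15, 30, 45, 60 and 120 minutes at your current dose, co-staining for G3BP1 and DDX3X. An early gap that closes means a real delay, while overlapping curves with good knockdown point to the live setup. If it's borderline, try a lower dose.

If the delay holds, compare time to half-maximal response across three transfections, confirm with a second siRNA, and blot for phospho-eIF2α to distinguish slower stress signalling from slower assembly.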